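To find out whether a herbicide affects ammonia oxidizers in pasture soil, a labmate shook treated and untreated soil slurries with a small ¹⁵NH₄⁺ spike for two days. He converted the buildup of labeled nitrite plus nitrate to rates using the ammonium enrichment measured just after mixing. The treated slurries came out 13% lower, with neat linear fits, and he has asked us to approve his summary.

Calling this inhibition could blame the herbicide for slowing a process it never affected. Soil mineralization releases unlabeled ammonium, and if treated slurries release it faster, their product carries less ¹⁵N at the same oxidation rate. Neither linear fits nor close replicates exclude that.

He should repeat the incubation, measure ammonium enrichment at every sampling, and divide each product slope by that slurry's time-averaged enrichment. Parallel ¹⁵NO₂⁻ dilution slurries offer an independent check, provided the lost label is recovered in nitrate. Until the difference survives one of these tests, it remains only apparent.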